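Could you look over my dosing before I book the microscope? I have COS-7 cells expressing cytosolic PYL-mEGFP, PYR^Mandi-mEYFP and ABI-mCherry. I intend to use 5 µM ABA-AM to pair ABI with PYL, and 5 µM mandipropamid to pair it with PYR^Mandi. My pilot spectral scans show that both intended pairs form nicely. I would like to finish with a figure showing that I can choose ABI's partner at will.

First measure PYR^Mandi–ABI binding under ABA-AM alone, then lower that dose. The engineered receptor still responds weakly at 5 µM, even with PYL competing, and inspecting only the intended pairs hides this. Check mandipropamid against PYL too, although you should see nothing.

Titrate toward 200 nM ABA-AM, where you can expect less than 10% unwanted binding and PYL recruitment within ten minutes. Support for that dose is limited, so confirm it with all three proteins present.

Analyze your scans by raster spectral image correlation spectroscopy, keeping cells whose three intensities are within threefold. For each pair, divide the cross-correlation amplitude by each autocorrelation amplitude and take the larger ratio. A small cross-correlation counts if a diffusion fit gives meaningful parameters. Enter zero if noise prevents that. Subtract the unlinked-fluorophore value and normalize to tandem fusions, both recorded that day.

Pick a dose with acceptable leak and enough PYL binding. For your figure, anchor the receptors to different organelles and show ABI colocalization with each before and after treatment.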